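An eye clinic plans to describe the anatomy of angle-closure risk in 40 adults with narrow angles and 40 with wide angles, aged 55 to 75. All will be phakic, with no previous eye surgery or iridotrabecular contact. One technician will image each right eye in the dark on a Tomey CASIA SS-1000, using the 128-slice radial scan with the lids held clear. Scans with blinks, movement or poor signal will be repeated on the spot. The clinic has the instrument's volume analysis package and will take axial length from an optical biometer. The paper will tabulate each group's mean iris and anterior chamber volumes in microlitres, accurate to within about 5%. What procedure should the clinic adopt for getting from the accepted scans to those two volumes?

The easy course is to run the volume package and export its numbers, so I need to see where a 5% error could enter between an accepted scan and the table.

First the optical paths become distances. Axial length tempts me toward a magnification correction, but that belongs to retinal imaging, where the beam passes through the whole eye. Here the relevant correction is for corneal refraction, which the software already applies. Blinks, movement and lid shadows have been dealt with, and darkness standardizes the pupil reasonably well.

Next the software traces the cornea, iris and lens, and here a clean image does not guarantee a correct outline. The pigment epithelium attenuates the beam, the iris root merges with the ciliary body, and a narrow recess can be bridged even without true contact. Iris could therefore be counted as aqueous, aqueous as iris, or either be dropped. Assuming a typical iris thickness of 0.4 mm, a consistent boundary error of only 0.02 mm uses up the whole 5%. Peripheral errors also weigh most when the sections are swept into a volume. Averaging 40 eyes removes scatter but not bias, and this bias could differ between narrow and wide angles. I can't say the automatic tracing will fail, but nothing in the plan establishes that it is accurate enough.

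Then the outlines are integrated. Correcting every slice would mean 10,240 images, but both shapes vary fairly gradually around the eye, so an evenly spaced subset should lose little. The resulting cubic millimetres are already microlitres.

I would have a grader, masked to group labels, mark the scleral spurs and inspect and manually correct the boundaries on 16 evenly spaced slices per eye, then compute both volumes from those corrected slices only. In about five eyes per group, I would also correct all 128 to confirm that the subset agrees within about 2%. I am confident that manual review is warranted, and fairly confident that 16 slices will suffice.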